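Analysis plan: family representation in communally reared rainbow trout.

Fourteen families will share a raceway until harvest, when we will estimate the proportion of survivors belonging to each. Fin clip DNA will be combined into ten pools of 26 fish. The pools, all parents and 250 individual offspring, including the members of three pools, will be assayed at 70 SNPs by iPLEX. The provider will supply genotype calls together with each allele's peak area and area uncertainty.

Peak areas are measured from a mass spectrum with a noisy baseline, and absent alleles often receive small positive values. Because these scatter homozygotes inward in raw ratios, all samples will be corrected as x = area_A − uncertainty_A and y = area_B − uncertainty_B. Heterozygotes should be almost unaffected.

Assays with x + y below about 3 will be excluded, remaining negatives zeroed, and p calculated as atan2(y, x)/(π/2), using radians.

Pool frequencies will be interpolated linearly between each SNP's AA, AB and BB means in called individuals, assigned 0, 0.5 and 1, with clamping outside. Heterozygote correction alone is inadequate because homozygote means can lie far from the extremes.

Approximate contributions will come from nonnegative least squares on parental mean frequencies, rescaled to sum to one. SNPs will be weighted by the squared Welch t-statistic between the clusters bracketing each pool.

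As subtraction has no demonstrated downstream benefit, we will compare cluster plots with and without it and verify the three reference pools against their members, particularly at rare alleles.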